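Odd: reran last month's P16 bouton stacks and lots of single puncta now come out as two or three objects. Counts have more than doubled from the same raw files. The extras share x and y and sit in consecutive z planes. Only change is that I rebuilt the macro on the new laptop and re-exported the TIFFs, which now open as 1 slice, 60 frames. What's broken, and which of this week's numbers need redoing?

Your z planes are being read as time points. With 1 slice and 60 frames, the macro finds objects separately in each plane, so a punctum spanning three planes gets counted three times.

1. Open a raw file with Bio-Formats and note its dimensions and voxel size.
2. On the exported TIFF, use Image > Properties to set slices to 60 and frames to 1. Restore the pixel size and z step too, since the export may have lost them.
3. Rerun that stack and compare with last month's result. With identical settings, the count should match.
4. If it's still high, run one of last month's TIFFs through the new macro. If that also overcounts, check that you're using a 3D counter, such as 3D Objects Counter, because Analyze Particles works plane by plane even on a correct stack. Then compare thresholds, smoothing and size limits with the old settings.

Redo everything measured from the re-exported TIFFs that depends on objects or depth. That includes counts, densities, volumes, per-punctum intensities, spacing and object-based colocalization, along with any statistics or figures built on them. Include other ages processed the same way, even if their numbers look reasonable. If the macro also proves faulty, redo everything it touched. Don't divide by a correction factor, because larger boutons span more planes and were overcounted more.

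Your raw files and last month's results are unaffected, as are measurements made directly on correctly opened raw files.

To prevent a repeat, fix the export or have the macro read the raw files directly. Add a call to Stack.getDimensions at the top and make it exit if frames is greater than 1, and write the voxel size into each results file.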